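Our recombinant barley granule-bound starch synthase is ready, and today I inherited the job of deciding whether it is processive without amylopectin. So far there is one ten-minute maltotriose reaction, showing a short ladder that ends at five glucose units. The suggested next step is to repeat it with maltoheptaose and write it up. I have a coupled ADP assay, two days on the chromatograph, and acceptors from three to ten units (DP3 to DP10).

Neither reaction would settle this. The maltotriose products never reached DP8, where this enzyme becomes about three times as active and seems to start holding on. DP7 would give products that outpace their parent, which mimics processivity.

I will make DP9 my main probe and keep maltotriose beside it, watching for a pileup at DP7. Each tube gets 5 mM acceptor, 7.5 mM ADP-glucose and 1 mg/mL enzyme. I should allow roughly an hour for DP9 and six for maltotriose, sampling densely at first and excluding anything after donor exhaustion.

Meanwhile, the ADP assay can supply relative rates k for all eight lengths at one subsaturating molarity. Those let me predict distributive concentrations from dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). I will overlay both runs at equal glucose incorporation, trying flat and rising rates beyond DP10.

I am looking for an excess tail while DP9 still exceeds DP10. If the fraction of products longer than DP10 also extrapolates to a positive value at zero conversion, I will report apparent processivity on DP9. Chain retention itself would remain an inference.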